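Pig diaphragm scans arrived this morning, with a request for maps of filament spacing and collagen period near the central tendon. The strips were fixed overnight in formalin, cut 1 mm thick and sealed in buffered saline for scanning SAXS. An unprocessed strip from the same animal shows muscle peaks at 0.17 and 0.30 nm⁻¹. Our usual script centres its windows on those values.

Do the windows need moving? They would after Technovit 9100 embedding, which can erase collagen peaks and push the surviving muscle peaks to about 1.4 times native q. These strips were only fixed and then measured in saline, so both structures should remain close to native.

I will run the usual script, fitting two Gaussians plus background near 0.17 and 0.30 nm⁻¹ and calculating d = 2π/q. For collagen, I will fit the fifth and sixth meridional orders and use D = 2πn/q. No rescaling is needed.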